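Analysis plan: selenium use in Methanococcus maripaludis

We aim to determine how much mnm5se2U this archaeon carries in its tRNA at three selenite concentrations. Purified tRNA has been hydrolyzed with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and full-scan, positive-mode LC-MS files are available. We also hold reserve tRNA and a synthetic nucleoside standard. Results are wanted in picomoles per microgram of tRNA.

Peaks in these files arise from whatever the enzymes release, and mnm5se2U can be released in three forms. Besides the nucleoside, there is a resistant dinucleotide with the adjacent uridine and an unidentified product 154 Da heavier than the nucleoside. Cleaving the dinucleotide apparently generates some of that product, so even a thorough digest can be undercounted.

1. We will extract m/z 352.041 for the nucleoside, about 506.0 for the +154 product and 658.066 for the dinucleotide.

2. Because their retention times may differ, the search will cover the entire run. The window at 506.0 will begin at ±0.2 and be tightened around the measured mass.

3. A candidate will be accepted if it shows the selenium isotope pattern, gives modified-base fragments and is missing from an enzyme-only blank.

4. Each form's area will be divided by its own response factor, and the three amounts added. Our standard calibrates only the nucleoside, so any sum that borrows its response for the other forms will be labeled semiquantitative.

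5. Reserve tRNA will be digested at several enzyme doses and durations to test whether the sum holds steady as the proportions shift. If obtainable, a known amount of an oligonucleotide carrying mnm5se2U will be digested too. Spiked nucleoside cannot serve this purpose, since it never has to be cut out of RNA.

6. Ordinary calibration will apply if both extra forms are negligible. If they are substantial and cannot be calibrated, we will validate a different digestion, give the free nucleoside as a lower bound, or report detection alone.

Evidence for the +154 product is qualitative and limited to one laboratory's negative-mode work, and the positive ions above are calculated. Its structure, origin and abundance remain unsettled, so we will check our own digests and apply no fixed correction.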